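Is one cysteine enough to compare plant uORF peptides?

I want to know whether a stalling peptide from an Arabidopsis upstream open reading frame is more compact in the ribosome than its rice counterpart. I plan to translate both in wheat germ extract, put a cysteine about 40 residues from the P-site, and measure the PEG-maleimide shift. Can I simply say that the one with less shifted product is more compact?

No, because that site may be exposed in both, leaving you comparing how well each construct labels outside the tunnel. With E. coli SecM in cell extract, this plateau depends on the construct, and an extended chain can sit at around half the height of a compact one. Your rule would then swap them. That finding is bacterial, so check the plateaus in wheat germ.

Try positions 45 and 40 for both peptides, three replicates each in the same run, plus a cysteine-free control. Keep going outward if the signal is still growing. Use 1 mM 5 kDa PEG-maleimide on isolated complexes for two hours on ice, and finish with ten minutes in 100 mM DTT.

Equal plateaus comfortably above background let you compare raw fractions near the tunnel exit. If both are barely detectable, sort out the reaction first.

With unequal plateaus, I suggest a scan, which has yet to be formally weighed against the one-site shortcut. Cover 45 to 20 in steps of five, using known compact and extended chains to reset that window for plant ribosomes. Find where each peptide falls sharply from its own plateau without recovering, and report the one that falls further from the P-site as more compact.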